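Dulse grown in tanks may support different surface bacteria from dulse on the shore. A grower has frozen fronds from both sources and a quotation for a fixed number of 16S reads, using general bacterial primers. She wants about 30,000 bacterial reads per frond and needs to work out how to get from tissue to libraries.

Chloroplasts descend from bacteria and retain 16S genes. If an extract holds B bacterial and C chloroplast copies that amplify similarly, the chloroplast read fraction is f = C/(B + C). Obtaining 30,000 bacterial reads therefore takes 30,000/(1 − f) in total, or 60,000 if half are chloroplast. Extracting more of the same mixture changes nothing. The ratio C/B must fall.

Swabbing and grinding raise C by breaking algal cells, while plain buffer leaves B small. Detachment should therefore be chemical. Agitate 1.5–5 g of thawed frond for two hours at 25 °C and 180 rpm in sterile phosphate-buffered saline containing 1% of the detergent–enzyme product BFR Peroxyvir.

Algal fragments sediment faster than bacteria, so 15 minutes at 300 × g leaves bacteria suspended. Collect them from that liquid at 10,000 × g for 10 minutes at 4 °C. Bead-beating kits can raise C again, which favours a bead-free kit such as GeneJET Genomic.

This reasoning cannot predict the size of the gain, and red algae may still give many chloroplast reads. Measure f on triplicate pieces before fixing the depth.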